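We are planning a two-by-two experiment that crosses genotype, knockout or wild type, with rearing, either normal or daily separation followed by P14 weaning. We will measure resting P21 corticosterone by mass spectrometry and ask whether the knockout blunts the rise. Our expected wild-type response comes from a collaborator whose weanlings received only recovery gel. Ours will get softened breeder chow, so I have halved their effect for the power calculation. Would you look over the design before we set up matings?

Hold the matings until you know that your wild types have a rise to blunt. On moistened complete chow, separated and early-weaned mice can match controls in both weight and resting corticosterone. The elevation on low-protein, vitamin-free gel may partly reflect malnutrition. Halving it therefore gives you no safety margin, and a more precise instrument cannot recover an absent effect.

Get your collaborator's composition sheet. Because the evidence rests on one strain, pilot your own wild types in three groups of several litters: normally reared, separated on chow, and separated on that gel. Agree on humane endpoints for poor growth first.

For the diet you choose, 16 × (SD/difference)², using the SD of litter means, approximates the litters per group needed to detect the wild-type rise with 80% power at two-sided α = 0.05. Power the genotype interaction separately, as it will generally need more.

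If chow gives almost no rise, consider stress reactivity as your outcome. If you choose gel, you are testing the knockout against combined separation and nutritional stress.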